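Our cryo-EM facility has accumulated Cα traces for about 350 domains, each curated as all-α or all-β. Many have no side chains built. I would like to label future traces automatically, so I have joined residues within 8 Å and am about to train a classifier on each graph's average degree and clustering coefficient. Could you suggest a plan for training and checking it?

Make the joining distance the first thing you test. At 8 Å, expect heavy overlap, probably because both folds are full of triangles. Near 5.5 Å, helices still close triangles while sheets close few, so the same two features become informative. By 5.0 Å, little besides the backbone survives and the distinction collapses.

1. Regenerate the graphs from 5.0 to 8.5 Å, in 0.1 Å steps below 6 Å, keeping links between chain neighbours.
2. Compute k = 2E/N for E links and N residues. Compute C by averaging 2t/[d(d−1)], where a residue has d neighbours with t links among them. Use zero if d is below two.
3. Fit a logistic regression on k and C at every distance, and select the distance using training domains only.
4. Score each class on withheld families, and state how wide the usable interval is.

Support for this comes from high-resolution crystal structures. Coordinate errors could blur such a narrow window, so check your better and poorer maps separately. Future traces with mixed folds will need another method.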